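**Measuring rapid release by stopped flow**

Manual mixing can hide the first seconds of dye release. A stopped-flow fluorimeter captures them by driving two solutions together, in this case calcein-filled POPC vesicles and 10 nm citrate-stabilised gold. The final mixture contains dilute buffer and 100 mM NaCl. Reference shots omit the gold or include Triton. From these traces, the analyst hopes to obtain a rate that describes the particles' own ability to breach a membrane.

Such a rate may belong to gold and salt jointly. In low salt, this gold binds and bends phosphocholine bilayers with negligible leakage, and a flat gold-free shot cannot expose that dependence. Repeat the sample and reference shots with sucrose replacing NaCl, preserving buffer, pH, vesicle batch and particle-to-lipid ratio. Match both final mixtures to the measured internal osmolarity, and scale each trace between its own blank and Triton signals. If only saline supports release, report the rate as salt-dependent. Evidence across particle sizes and salt concentrations is thin, so test each combination used.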